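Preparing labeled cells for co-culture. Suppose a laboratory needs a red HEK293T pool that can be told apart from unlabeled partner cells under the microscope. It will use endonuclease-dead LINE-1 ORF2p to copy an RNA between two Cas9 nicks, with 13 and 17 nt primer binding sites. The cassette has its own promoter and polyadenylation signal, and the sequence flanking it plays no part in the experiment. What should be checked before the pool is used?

Validation should match the use of the cells. When the boundaries of an insertion must be exact, fluorescence is insufficient. At AAVS1 in this cell line, short binding sites leave indels in about half of the first-strand junction reads from sorted cells. Work of that kind should begin with 30 nt sites and include sequencing of both junctions.

Here the cassette supplies everything needed for its own expression, and nothing depends on the neighboring bases. A cell that is reliably red serves as a labeled cell whether or not it has gained or lost sequence at a junction. Sorting selects directly for the required property, and junction data would not change which cells are useful.

Allow transient expression to fade, set the gate against unedited cells, and collect the red population. After expansion, confirm that the cells remain bright enough to distinguish from their partners over the length of the co-culture. Describe them as a reporter-expressing pool, without claiming a precise edit. The laboratory should keep its existing template, sort on fluorescence and proceed.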